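A strong human DNA signal from a dried blood spot seems to prove that extraction worked. Yet overnight lysis in hot guanidine thiocyanate improves that signal while scarce malaria parasite DNA can vanish, for unknown reasons. The general pattern is that a harsher treatment can look more thorough while delivering less of what is wanted.

Consider a worked case.

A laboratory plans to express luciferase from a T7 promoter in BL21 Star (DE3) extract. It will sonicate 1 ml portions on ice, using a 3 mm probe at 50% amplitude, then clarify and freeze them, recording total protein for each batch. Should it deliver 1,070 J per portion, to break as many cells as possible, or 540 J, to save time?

The larger dose corresponds to overnight lysis, and total protein to the human signal: it reports release, but says little about the ability to make luciferase. In this setup, 1,070 J/ml gives less active extract, so choosing it for thoroughness would sacrifice yield.

The cases share no known mechanism, and here there is a partial rescue. Run-off, a warm incubation after clarification, is unnecessary for this strain at about 540 J/ml but helps at twice that, possibly by clearing interfering material. Energy and run-off are therefore one decision. Choose 540 J and freeze directly. If a portion receives the larger dose, incubate its supernatant for an hour at 37°C, spin again at 12,000 × g for 10 minutes at 4°C, and freeze the new supernatant.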